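A plankton species can appear to switch its feeding mode with the seasons, or never to switch, depending on the database used to identify its RNA. Missing reference genes are probably mistaken for inactive ones. Resampling the data cannot show this, since every resample uses the same database.

Similarly, a test for slight gene flow between species, using one sequence from each, may be decisive for several trios of species and negative when all are included. The trios agree, but they all leave out much of the family tree. In both examples, internal agreement says little about conditions that were never varied.

Exercise.

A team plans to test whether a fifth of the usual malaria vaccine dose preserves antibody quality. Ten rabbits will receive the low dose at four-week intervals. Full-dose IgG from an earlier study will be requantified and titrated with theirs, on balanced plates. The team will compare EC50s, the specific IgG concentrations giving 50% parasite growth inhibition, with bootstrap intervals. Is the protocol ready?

Solution. Each dose is represented by one cohort. Bootstrapping rabbits, like resampling RNA reads, reshuffles observations without changing the background that they share, and so gives intervals that are too narrow. A favourable cohort could conceal a real loss of quality, and an unfavourable one could sink a useful saving.

The protocol therefore needs another arm. Even per microgram of specific IgG, potency can vary two- to threefold between rabbit cohorts receiving an identical regimen. The evidence covers few animals, and the cause is unknown. Whereas the parallels call for reanalysis, no treatment of these samples separates dose from cohort.

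Randomize one batch among low dose, full dose and negative controls, with equal intervals from last dose to bleed. Calculate the geometric mean EC50 ratio from the concurrent groups, never pooling in the archive. If archived samples miss their original values, suspect drift or storage damage. If they match those values but differ from the new full-dose group, suspect a cohort or lot effect.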